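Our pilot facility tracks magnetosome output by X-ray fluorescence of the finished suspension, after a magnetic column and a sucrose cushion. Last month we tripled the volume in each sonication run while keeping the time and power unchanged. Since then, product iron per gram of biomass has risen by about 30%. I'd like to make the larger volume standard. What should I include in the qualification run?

Make lysis your first measurement, since the larger volume receives less energy per cell. Unbroken bacteria can accompany magnetosomes through column and cushion, and fluorescence reads all their iron, although perhaps only 25–45% is magnetite. Leaving one cell in ten intact could inflate output by roughly 25–45%.

At both volumes, count cells before and after sonication with a permeant DNA stain. Because the inflation figure is theoretical, also split each product, thoroughly disrupt one half, and rewash both. If cells and extra iron disappear from the disrupted half, lengthen sonication before claiming any gain.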